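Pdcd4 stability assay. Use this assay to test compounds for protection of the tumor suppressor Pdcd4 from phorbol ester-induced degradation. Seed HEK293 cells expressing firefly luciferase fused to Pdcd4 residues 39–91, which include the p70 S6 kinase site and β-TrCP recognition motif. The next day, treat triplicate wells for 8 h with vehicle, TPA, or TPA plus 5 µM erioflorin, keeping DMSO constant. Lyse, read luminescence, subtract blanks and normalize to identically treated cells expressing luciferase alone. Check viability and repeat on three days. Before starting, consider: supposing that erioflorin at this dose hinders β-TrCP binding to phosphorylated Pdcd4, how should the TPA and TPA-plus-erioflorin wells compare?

We can start by following the signal. TPA activates pathways leading to p70 S6 kinase, the Pdcd4 segment is phosphorylated, and β-TrCP sends the whole fusion to the proteasome. Less fusion means less light.

Could the fragment mislead us? It lacks the domains that bind eIF4A, so its turnover need not match native Pdcd4 exactly. To change our prediction, though, it would have to be degraded mainly by a route that bypasses β-TrCP. That is unlikely, because it carries both the kinase site and the recognition motif, and such short degrons generally work when transplanted. The step we suppose erioflorin hinders is the very one the construct preserves.

Now let's ask what else our additions do. TPA can stimulate the promoter driving the reporter. Erioflorin is a thiol-reactive lactone that could reduce luciferase activity or stress cells, while DMSO and lysis conditions can also shift light output. These effects would have to act quite differently on the two cell lines to erase the rescue. With the same enzyme, identical treatment and the usual matched promoter, the luciferase-only normalization should largely remove them. DMSO is constant, and the viability check covers substantial toxicity, which should be limited at 5 µM for eight hours.

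We should therefore see normalized luminescence fall well below vehicle with TPA alone, and stay clearly higher with TPA plus erioflorin, recovering toward the vehicle level. Recovery may be partial, since hindering binding need not abolish it. The fusion can still be phosphorylated, but it is ubiquitinated and destroyed more slowly. The assay is suitable as written for showing that protection.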